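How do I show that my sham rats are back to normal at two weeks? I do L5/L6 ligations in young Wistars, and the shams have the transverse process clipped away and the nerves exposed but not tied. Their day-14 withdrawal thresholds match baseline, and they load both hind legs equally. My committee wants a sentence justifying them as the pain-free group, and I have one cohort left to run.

Most people would compare thresholds before and after surgery and cite the nonsignificant difference. That addresses allodynia, but a paw can start withdrawing at the usual force and still react excessively to stronger ones. Shams may retain this hyperalgesia at two weeks. Reports are few and inconsistent, so check your last cohort alongside age-matched naive rats.

Test both hind paws preoperatively and on day 14, continuing past withdrawal through filaments of about 0.008 to 100 g. Give five applications per filament, at least five seconds apart. Average the ratings, using 0 for no response, 1 for slight contraction, 2 for withdrawal, 3 for moving the body away and 4 for licking or biting.

Plot rating against force and take the area lying below the curve and above 1.2. In both sessions, start where that paw's preoperative curve reached 1.2 and end at the strongest filament. Subtract the earlier area from the later one, and examine the changes both signed and floored at zero.

Your recovery sentence is justified only if the confidence interval for operated-side sham minus naive change excludes a meaningful excess, given naive retest variability. Avoid "pain-free" regardless, since spontaneous and wound pain go unmeasured.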